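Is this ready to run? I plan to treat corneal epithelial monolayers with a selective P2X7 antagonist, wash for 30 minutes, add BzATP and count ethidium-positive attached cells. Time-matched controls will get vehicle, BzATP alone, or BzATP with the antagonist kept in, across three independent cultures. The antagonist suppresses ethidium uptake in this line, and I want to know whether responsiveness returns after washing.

Best answer: With any easily triggered signal, check whether the conclusion claims more than the signal shows. Trouble arises when a partial response is read as a complete one. Corneal cells can admit ethidium while excluding the larger TO-PRO-3, so ethidium counts can overstate formation of the canonical large pore.

Your cells may well behave that way. However, you are asking whether a blocked response comes back. If uptake returns after washing and stays suppressed with the antagonist present, responsiveness has returned, however narrow the dye's route. A larger dye couldn't overturn that answer.

Run it as written. Subtract the vehicle background, express the washout response relative to BzATP alone, and report recovery of P2X7-dependent ethidium uptake.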